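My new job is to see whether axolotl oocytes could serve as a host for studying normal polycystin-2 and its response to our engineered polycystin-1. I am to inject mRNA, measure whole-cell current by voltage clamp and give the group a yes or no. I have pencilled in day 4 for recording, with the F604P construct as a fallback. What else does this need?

I need more time. In Xenopus, wild type shows nothing on days 3–5 yet conducts on day 7, so I should check for that lag in axolotl before rejecting the host.

My fallback could mislead me, too. In Xenopus, our polycystin-1 raises wild-type inward current but lowers F604P's, probably because of the mutation, though the doses differ.

I'll inject 90 ng of wild-type mRNA into oocytes of both species, include water and 1:1 dominant-negative D643K controls, keep them shaking, and look for suppressible current above background on day 7.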